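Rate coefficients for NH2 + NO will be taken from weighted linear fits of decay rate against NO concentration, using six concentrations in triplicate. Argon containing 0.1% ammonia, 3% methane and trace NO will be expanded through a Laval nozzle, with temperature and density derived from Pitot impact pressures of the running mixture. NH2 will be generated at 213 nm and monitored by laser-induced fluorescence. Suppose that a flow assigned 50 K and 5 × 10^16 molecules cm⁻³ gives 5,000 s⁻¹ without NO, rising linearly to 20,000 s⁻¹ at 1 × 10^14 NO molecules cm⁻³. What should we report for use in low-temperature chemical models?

Let's first ask whether the gas we calibrate matches the gas in which we measure. Methane changes the heat capacity and hence the expansion, so a pure-argon calibration could mislead us. Here, however, the Pitot readings come from the running mixture. We still need a heat-capacity ratio to convert them, but 3% methane only lowers it from about 1.67 to 1.65. We should use the mixture's value, though even overlooking it would cost roughly 2–3 K and several percent in density.

Next we ask whether the background loss really cancels between NO concentrations. At most, NO makes up 0.2% of the gas, too little to change the flow or diffusion appreciably, and ammonia and methane stay constant. The background would have to rise by 30% in step with NO to bias the slope by 10%, which is unlikely. We can leave the 5,000 s⁻¹ in the intercept.

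Dividing the 15,000 s⁻¹ increase by 1 × 10^14 molecules cm⁻³, we report k = 1.5 × 10⁻¹⁰ cm³ molecule⁻¹ s⁻¹ for total NH2 removal by NO at 50 K. We should state the density of 5 × 10^16 molecules cm⁻³ and include both fit and calibration uncertainties.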